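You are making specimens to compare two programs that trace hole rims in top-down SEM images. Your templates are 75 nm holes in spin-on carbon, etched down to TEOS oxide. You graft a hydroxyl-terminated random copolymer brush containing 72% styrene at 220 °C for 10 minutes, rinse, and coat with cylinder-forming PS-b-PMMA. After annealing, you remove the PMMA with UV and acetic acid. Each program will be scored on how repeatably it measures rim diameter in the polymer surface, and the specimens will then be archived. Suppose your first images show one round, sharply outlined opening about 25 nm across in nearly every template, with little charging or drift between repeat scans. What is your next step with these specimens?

One round opening of about 25 nm in nearly every 75 nm template is what you would hope for from a single PMMA cylinder forming in each hole. The edges are sharp and repeat scans are stable, so the images already offer what a tracing program needs.

This process is normally used to shrink contact holes, where the opening must continue down to the oxide. A top-down image cannot establish that. Depending on how the brush makes the floor and walls wet, a cylinder could stop short and leave polystyrene underneath, which would be serious for pattern transfer. Your programs, however, will measure the rim at the polymer surface, and the specimens then go into storage. A buried plug would not invalidate that measurement, so I see no reason for cross sections, a trial etch or a different brush.

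The UV and acetic acid could have shifted the diameter slightly from that of the original PMMA domain, and the bright SEM edge may not coincide exactly with the physical one. Both matter for absolute accuracy, but you are scoring repeatability on the same rims. The few templates without a good opening can simply be left out for both programs.

The effect that could enter your score is the beam changing the rim through polymer shrinkage or carbon deposition. Little charging or drift is encouraging, though it does not exclude a slow change in diameter. Giving both programs identical frames keeps the comparison fair, and any such change should show up as a trend in the measurements you are already making.

Go ahead and use the specimens as they are. Collect repeat images of a fixed set of holes at constant settings, run both programs on the same files, and look at diameter against scan order before calculating repeatability. Then archive them as planned. I am confident they are suitable for this comparison, whether or not the holes reach the oxide.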